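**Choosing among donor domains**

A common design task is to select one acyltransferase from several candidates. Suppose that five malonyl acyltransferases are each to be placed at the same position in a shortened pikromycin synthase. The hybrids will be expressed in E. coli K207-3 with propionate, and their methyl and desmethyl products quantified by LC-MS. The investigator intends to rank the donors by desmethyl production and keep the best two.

The ranking should be made in cells given extra malonyl-CoA. With propionate as the only supplement, this precursor limits desmethyl production. A serviceable hybrid can then make a twentyfold to thirtyfold excess of methyl product or, depending on swap position, nothing detectable. Providing malonate and the means to use it can shift the ratio more than a hundredfold and raise the desired titre over tenfold, to around 1 mg/L. A ranking made without it risks eliminating a useful donor.

First, prepare a common host. Integrate the Rhizobium trifolii importer gene matC and ligase gene matB downstream of ompW in K207-3, under lacUV5 control. Preserve native malonyl-CoA synthesis. Shutting it down through bioH deletion and biotin withdrawal is unnecessary, and the other modules rely on biotin-dependent propionyl-CoA carboxylase.

Next, dilute an overnight culture of each hybrid 1:100 into EZ-rich medium. Grow at 37 °C to an OD600 of about 0.6, cool to 18 °C, and add 0.1 mM IPTG, 20 mM propionate and 20 mM disodium malonate at neutral pH. The response has been established for only one acyltransferase, so run every donor in triplicate both with and without malonate. After six days of shaking, tabulate both titres and their molar ratio, stating host and feed.

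Then read each donor's response. Higher desmethyl titre with a better ratio supports continued supplementation. A decline in methyl product alone calls for examining growth and methylmalonyl-CoA supply. Where nothing changes, measure malonyl-CoA by LC-MS or the RppA reporter. Investigate the enzyme if the pool has grown, and otherwise adjust MatBC expression or malonate dose.

Finally, order the donors by their desmethyl titres and ratios in the supplemented cultures, and take the best two forward on that same feed.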